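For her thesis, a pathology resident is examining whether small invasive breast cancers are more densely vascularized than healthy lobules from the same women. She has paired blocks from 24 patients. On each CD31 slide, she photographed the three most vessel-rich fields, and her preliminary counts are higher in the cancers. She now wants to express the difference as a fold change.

**1. Most people would divide the tumor count by the normal count. Why might that mislead?**

The denominator may be too small. Most healthy lobular capillaries can express CD36 while CD31 and von Willebrand factor remain undetectable. Cancer vessels are usually CD31-positive and CD36-negative, so her stain favors them.

**2. How should she recount?**

She should label CD36 and CD31 in separate channels on one section and select intralobular and tumor fields by anatomy, because hotspots can skip capillary beds. After excluding fat cells and plasma cells, she should validate CD36-only profiles through single-file red cells, surrounding laminin, and continuity with CD31-positive vessels. Each vessel showing either marker counts once, pericytes included, and the total is divided by area.

**3. How can she tell whether it mattered?**

Laboratories have reached mixed results, so she must measure m, the CD36-only share of all vessels, in both tissues across reasonable thresholds. CD31 alone inflates her ratio by (1 − m in tumor) / (1 − m in normal). Hypothetically, missing no tumor vessels and two-thirds of normal vessels would make equal densities look threefold different.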